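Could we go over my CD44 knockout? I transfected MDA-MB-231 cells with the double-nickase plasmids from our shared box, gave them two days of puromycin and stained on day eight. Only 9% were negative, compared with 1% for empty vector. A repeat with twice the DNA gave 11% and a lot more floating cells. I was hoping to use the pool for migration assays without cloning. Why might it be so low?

My best bet is that too few surviving cells received both plasmids. The rise over background suggests the pair works, while doubling the DNA mostly added toxicity. I'd consider these causes in order.

1. Delivery or selection is inadequate. MDA-MB-231 cells transfect modestly, and two days of puromycin can leave untransfected survivors. In some sets, only one plasmid carries resistance and the other carries GFP, so check the maps. Return to the original DNA amount, electroporate if possible, and use a dose that kills untransfected cells within three days, often 1 to 2 µg/mL.

2. One guide is weak, or one tube has a problem. Both nicks are needed, so the poorer partner limits editing. With shared stocks, sequence both spacers, confirm that they target a constant exon of human CD44, and make fresh endotoxin-free preps.

3. Staining underestimates the editing. CD44 is abundant in these cells, so residual protein or one intact allele keeps them positive. Look for a dim population and restain around day 14.

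To separate these, repeat once with an untransfected puromycin control, check GFP at 24 to 48 hours if available, and sequence the target in the selected pool. Surviving controls or little GFP point to delivery or selection. Good delivery with few indels implicates the guides, while plentiful indels suggest residual protein or incomplete knockout.

You may not need to repeat anything to get your pool, though. If you still have the cells, 9% is plenty to sort. Expand them, collect at least 100,000 live, clearly CD44-negative cells, and sort again if purity is below 95%. Put the empty-vector cells through the sorter too, allow a week of recovery, and recheck CD44 before each migration assay in case positive cells grow back.

If you have no sorter, deplete positive cells with anti-CD44 magnetic beads. Failing that, electroporate Cas9 protein with two or three synthetic guides, which often gives a directly usable pool.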